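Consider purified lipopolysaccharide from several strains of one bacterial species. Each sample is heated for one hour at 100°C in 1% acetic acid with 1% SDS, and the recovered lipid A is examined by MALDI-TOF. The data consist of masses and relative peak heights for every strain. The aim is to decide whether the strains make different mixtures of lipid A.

Let form i have abundance p(i), and let a fraction f(i) be released. Intact LPS scarcely registers, so, ionization differences aside, its observed share is p(i)f(i) / Σp(j)f(j).

This equals p(i) only when all forms are released equally, which complete cleavage ensures. Release can vary between strains, however, and normalization hides it. Resistance is too sparsely documented to predict, so each new strain needs a separate measurement.

Uncleaved LPS supplies one through its silver-stained SDS-PAGE ladder. Run equal treated and untreated loads, including a known cleaver. A residual ladder below a tenfold dilution of untreated material implies roughly 90% release or more.

Otherwise, increase f by using 2% acid and SDS, then 4%, sampling hourly for four hours at 100°C. Since acid also alters p by removing phosphate, aminoarabinose and acyl chains, choose the mildest condition that eliminates the ladder.

A true composition should survive a change of method. After escalating, compare an independent preparation hydrolyzed in 1 M acetic acid (100°C, 1.5 to 4 hours). Expose shared damage by treating the known cleaver both mildly and strongly.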